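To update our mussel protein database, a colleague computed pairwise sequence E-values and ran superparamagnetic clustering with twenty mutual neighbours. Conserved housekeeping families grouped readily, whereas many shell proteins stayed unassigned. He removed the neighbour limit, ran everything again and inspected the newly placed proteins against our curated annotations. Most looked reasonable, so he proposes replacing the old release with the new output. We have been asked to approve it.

Approval should wait until he checks the proteins that already had families. Removing the limit gives them additional links, probably blurring family boundaries. They can suffer most of the added errors while the newcomers look fine. Since the evidence for that division is slim, he should measure it here:

Error change = change among shared proteins + errors among gained proteins − former errors among lost proteins.

To reach the shell proteins without reopening settled assignments, he should proceed as follows.

1. Retain pairs with E-values of 0.1 or less, converting them to distances with d = −1/log10(E).
2. Start with mutual neighbours at K=2. Using 20 spin states, raise the temperature from near zero to complete melting in increments of 0.01, with 200 iterations each, carrying the configuration forward. Join neighbours whose spin correlation exceeds 0.5. Verify that smaller increments give similar groups.
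3. Gather the leaf clusters across all temperatures. These melt without breaking into two or more pieces of at least three proteins.
4. Make those assignments permanent, and let the member with the least summed distance to the others stand for each leaf.
5. Cluster the stand-ins and all unassigned proteins at K=6. Repeat the cycle at 20, 64 and all neighbours, always scoring a stand-in by its earliest placement.

He should then label each cluster containing four or more annotated proteins with the annotation that at least half of them share. Counting true positive, false positive and false negative labels gives the error, (FP+FN)/(TP+FN). Each stage needs a coverage and error comparison against fixed-K runs, plus sensitivity calculated both with and without unclustered proteins as misses. He should stop once additions fall below the database's standard.

Permanent assignments include any early mistakes, and better accuracy is not guaranteed. A single K might suffice for equally dense families, but ours appear uneven.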